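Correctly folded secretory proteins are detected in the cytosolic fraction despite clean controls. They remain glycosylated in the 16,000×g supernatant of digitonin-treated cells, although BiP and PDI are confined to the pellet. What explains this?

Most likely the proteins come from compartments beyond the ER. BiP and PDI show that the ER is intact, but largely stay there, so they say little about transport vesicles or the Golgi. Folded, glycosylated cargo is also a poor fit for retrotranslocation, which usually ends in deglycosylation and degradation.

1. Small transport vesicles remain in the supernatant at 16,000×g, so your signal is only an upper bound on the free protein extracted. Clear it at 100,000×g for an hour and use that supernatant as your cytosol. Blot both fractions to see how much cargo sediments, checking that the vesicle marker ERGIC-53 pellets while Hsp90 stays soluble.

2. Digitonin may be opening the trans-Golgi and secretory vesicles, which contain more cholesterol than the ER. Titrate down to the lowest concentration that releases LDH, keep to five to ten minutes on ice, and monitor a soluble Golgi lumenal protein such as Cab45.

3. Secreted protein may be carried over from the medium or cell surface. Wash three times with cold PBS and run a mock extraction without digitonin, which would still contain that signal.

The quickest way to separate these is to treat the 16,000×g supernatant with proteinase K with and without Triton X-100, alongside the mock extraction. Protection lost with Triton indicates vesicles, whereas digestion without it indicates free protein. Folded proteins can resist proteolysis, so rely on ultracentrifugation or detergent-free immunodepletion if both samples survive.

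For N-glycosylated cargo, Endo H resistance confirms passage through the Golgi. If digitonin cannot give a clean separation, try streptolysin O, bound on ice and washed before warming, and still clear the supernatant at 100,000×g.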